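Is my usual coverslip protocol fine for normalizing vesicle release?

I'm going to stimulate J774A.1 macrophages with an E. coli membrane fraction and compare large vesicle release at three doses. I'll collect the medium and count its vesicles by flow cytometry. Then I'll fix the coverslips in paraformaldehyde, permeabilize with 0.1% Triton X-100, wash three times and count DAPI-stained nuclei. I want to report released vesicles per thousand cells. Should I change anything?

Your usual protocol is fine for this. The time to worry about processing is when you want to see or count large vesicles still attached to these macrophages. Even after paraformaldehyde fixation, they come off in as little as 0.01% SDS plus 0.004% Triton X-100, and many are lost during milder staining too. That kind of experiment calls for trace detergent and gentle washes, and its counts are lower bounds.

Your vesicles, however, are counted in medium that you remove before fixing anything. Nothing you later do to the coverslip can change what is in that tube. The coverslip supplies only the number of nuclei, and a cell that loses a surface vesicle still has its nucleus.

Multiply the vesicle concentration by the volume of medium to get the total in each well. Scale the mean number of nuclei per field to the growth area to get the cell number. Divide the first by the second, multiply by 1,000, and compare your three doses as planned.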